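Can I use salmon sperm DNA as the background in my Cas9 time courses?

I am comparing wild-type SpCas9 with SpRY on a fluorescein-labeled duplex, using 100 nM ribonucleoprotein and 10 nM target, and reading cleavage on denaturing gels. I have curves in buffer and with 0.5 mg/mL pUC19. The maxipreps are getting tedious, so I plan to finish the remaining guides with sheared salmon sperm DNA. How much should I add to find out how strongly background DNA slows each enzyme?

Most people would match the 0.5 mg/mL, reasoning that equal masses carry similar numbers of PAMs and seed matches. However, sheared genomic DNA can inhibit far more than plasmid. Near that dose, expect wild-type to level off with only about a fifth of the target cut, although its fast-phase rate may resemble the plasmid value. SpRY may give no visible product.

Give each DNA its own titration, such as 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Mix it with the target before adding ribonucleoprotein, and sample from seconds to two hours. Compare enzymes and guides in one competitor, at a dose where all cut measurably.

Fit the fraction of total target cleaved to Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)), dropping the second term if it is poorly defined. Report the freely fitted amplitudes beside the rates, because scaling to the endpoint erases much of the inhibition. If SpRY stays flat, record a detection limit and lower the dose before incubating longer.

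The reason for the difference is unsettled, so let your own pilot set the dose.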